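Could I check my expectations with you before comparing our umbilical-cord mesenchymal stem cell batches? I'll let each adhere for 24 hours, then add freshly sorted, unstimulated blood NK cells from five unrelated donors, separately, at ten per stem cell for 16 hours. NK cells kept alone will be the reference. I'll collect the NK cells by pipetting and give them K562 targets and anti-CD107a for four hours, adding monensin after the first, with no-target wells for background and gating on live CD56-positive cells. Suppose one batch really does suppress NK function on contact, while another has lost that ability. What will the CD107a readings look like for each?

One thing I'd consider is whether the NK cells kill the unrelated stem cells, removing the suppressor or tiring themselves before they meet K562. Cytokine-activated NK cells can do that efficiently, but freshly sorted, resting ones generally kill mesenchymal cells poorly. It would take substantial monolayer loss or degranulation to blur your comparison, which is unlikely here. A look at the monolayer after collection, together with your no-target wells, should reveal it.

Pipetting could also leave tightly attached NK cells behind or carry over some stem cells. However, you are measuring a percentage within live CD56-positive cells, so modest losses matter little, and a few carried-over stem cells should hardly compete with K562. Just match the recovered NK numbers across wells.

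I'd expect low CD107a without targets, typically a few percent, and a clear K562 response from NK cells kept alone, roughly 10–30% depending on the donor. The suppressive batch should give a lower background-subtracted percentage, possibly with dimmer staining, while the batch that has lost suppression should read close to the NK-alone reference. Compare each with the same donor's reference, since donor differences may exceed the batch effect.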